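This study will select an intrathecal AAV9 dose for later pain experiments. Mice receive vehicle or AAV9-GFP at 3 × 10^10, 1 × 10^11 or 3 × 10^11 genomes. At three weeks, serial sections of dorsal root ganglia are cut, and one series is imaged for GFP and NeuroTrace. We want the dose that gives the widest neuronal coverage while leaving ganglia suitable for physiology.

Search GFP for uncounted neurons and grade tissue damage before ranking doses. High doses can abolish NeuroTrace staining in bright cells and leave nodules where neurons died.

Working blind, count nucleated NeuroTrace neurons (N), their positives (P) and additional nucleated GFP-positive neurons (A), using unsaturated images and one vehicle-derived threshold. Report 100 × (P + A)/(N + A) per mouse, retaining 100 × P/N because the correction is unvalidated. Grade adjacent hematoxylin and eosin sections for mononuclear cells and nodules. Lesions count against a dose and mean its coverage describes survivors only.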